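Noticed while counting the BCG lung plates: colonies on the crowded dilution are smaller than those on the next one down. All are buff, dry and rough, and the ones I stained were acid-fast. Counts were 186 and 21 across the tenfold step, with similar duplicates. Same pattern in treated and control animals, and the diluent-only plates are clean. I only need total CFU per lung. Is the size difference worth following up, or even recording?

It's worth one line in your notebook, but it doesn't need following up. Colonies on crowded plates compete for nutrients and stay smaller, which is normal for BCG. Your counts agree well across the tenfold step (186 against an equivalent of 210), so there's no sign that crowding is costing you many colonies. The appearance, staining and clean diluent plates all fit, too.

To finish the job:

1. Count every colony regardless of size, and use the same countable range for treated and control animals.
2. Calculate from the mean of the duplicates at the 186 dilution, since the larger count is more precise. If your lab normally pools both dilutions, that's fine and gives almost the same answer.
3. Multiply that mean by the dilution factor and total homogenate volume, then divide by the volume plated, with both volumes in mL. Scale up if you homogenized only part of the lung.

For the record, "Colonies smaller on denser plates in both groups, consistent with crowding; typical morphology, sampled colonies acid-fast" is plenty.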